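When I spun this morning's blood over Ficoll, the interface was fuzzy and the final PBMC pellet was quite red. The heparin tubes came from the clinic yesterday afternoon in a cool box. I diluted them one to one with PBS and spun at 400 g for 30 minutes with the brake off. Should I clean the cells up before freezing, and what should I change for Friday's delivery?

Yes, if the cells are still in hand, I'd do one brief red cell lysis and freeze them today. Resuspend in 2 to 5 ml of ACK buffer for 3 to 5 minutes at room temperature, top up with medium, spin at 300 g for 10 minutes and wash once more. Skip this for any pellet that is only pink or very small, as many red cells lyse on freezing and thawing anyway. Count with a nuclear stain so that they don't inflate your yield.

Your spin settings are fine. The likeliest cause is the overnight hold, especially if the blood was chilled, because red cells and granulocytes then separate poorly. Lysis won't remove granulocytes, which can suppress T cell responses, so note the delay on this batch and test thaw a vial.

For Friday, I'd make these changes, in order of importance:

1. Process the blood on the day it is drawn, ideally within eight hours. Ask for a morning delivery with draw times on the tubes.
2. Have it transported at 18 to 22 °C. Ask whether the clinic adds ice packs, since the insulated box itself is fine.
3. Bring the Ficoll, PBS and centrifuge to room temperature. Cold Ficoll is denser and aggregates red cells less well, so take it out on Thursday and keep it dark.
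4. If an overnight wait is unavoidable, dilute the blood one to one with RPMI and hold it at room temperature with gentle rocking.

To check the cause, run a fresh volunteer's tube alongside Friday's samples. If only the clinic blood separates badly, look at transport and timing. If both do, check the temperatures, your layering and that the Ficoll is the 1.077 g/ml type.

Should next-day processing become routine, add a RosetteSep granulocyte depletion cocktail before the gradient, or have the clinic draw into CPT tubes and spin them within two hours. A second gradient can rescue a very dirty sample, but costs cells.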